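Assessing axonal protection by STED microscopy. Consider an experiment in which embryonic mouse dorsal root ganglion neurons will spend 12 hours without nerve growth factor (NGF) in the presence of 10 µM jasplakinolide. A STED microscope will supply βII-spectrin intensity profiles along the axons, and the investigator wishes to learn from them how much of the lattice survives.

Whatever instrument records them, profiles from stained regions omit part of this drug's effect. In these neurons it preserves periodicity but leaves occasional stretches without spectrin staining, whereas withdrawal alone reduces periodicity with coverage unchanged at 12 hours. Choose distal axons using only a βIII-tubulin co-stain. In widefield images, measure coverage as spectrin-positive length divided by tubulin centerline length, checking that tubulin stays continuous and focused. Score STED periodicity separately, stating how blank segments were treated. Judge survival from both results against matched vehicle controls, with and without NGF.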